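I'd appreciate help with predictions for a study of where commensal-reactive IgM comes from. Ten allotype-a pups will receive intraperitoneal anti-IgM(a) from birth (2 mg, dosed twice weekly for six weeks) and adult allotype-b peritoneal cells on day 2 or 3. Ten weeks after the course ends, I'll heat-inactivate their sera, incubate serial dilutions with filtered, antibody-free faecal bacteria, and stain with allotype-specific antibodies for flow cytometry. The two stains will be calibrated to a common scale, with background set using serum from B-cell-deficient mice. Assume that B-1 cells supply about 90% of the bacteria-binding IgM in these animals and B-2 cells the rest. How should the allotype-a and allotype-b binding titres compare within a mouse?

Allotype b should give the higher titre. The antibody suppresses host B cells while sparing the transferred B-1 cells, which establish a self-renewing pool. Once treatment stops, host marrow rebuilds the B-2 compartment. B-1 IgM is therefore mainly allotype b and B-2 IgM is allotype a, so perfect separation would give a ninefold difference, or about three twofold dilutions.

Could host B-1 cells recover enough in ten weeks to overturn that? They would have to supply about 45% of the B-1-derived binding IgM just to make the titres equal. That is unlikely, because adult marrow replenishes B-1 cells poorly, especially when the compartment is already occupied. If they supplied, say, a tenth, the split would be 81:19, still about fourfold. Donor B-2 cells should contribute little, since they have no marrow source to replace them.

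Expect the allotype-b titre to be several times the allotype-a titre within each mouse, approaching ninefold where chimerism is cleanest, with the allotype-a signal reaching background roughly two to three twofold dilutions earlier.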